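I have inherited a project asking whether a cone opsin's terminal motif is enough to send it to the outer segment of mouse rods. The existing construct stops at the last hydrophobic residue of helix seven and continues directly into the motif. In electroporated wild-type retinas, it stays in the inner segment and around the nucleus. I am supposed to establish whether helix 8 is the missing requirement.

Before blaming helix 8, I need to see whether this cut also took the first basic residue after helix seven. That residue helps seat the helix, and leaving the endoplasmic reticulum (ER) may require both it and the motif. Adding back the whole region would confound the two explanations.

If it is gone, I will make the bare truncation, motif alone, basic residue alone, and residue plus motif, all with a small N-terminal tag. Rescue confined to the last would implicate the junction. The anchoring explanation is inferred from one receptor, so I also want a neutral substitute to test spacing. Helix 8 gets its own construct.

My score will be outer segment signal over whole-cell signal, background subtracted and averaged per mouse. I need full-length, ER-resident and untargeted references, because roughly half of an untargeted membrane protein's signal can end up there by default. Partial rescue might mean only ER escape. I will then repeat in rhodopsin knockout rods with fresh references, since endogenous protein may assist delivery. For now, sufficiency is unresolved.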